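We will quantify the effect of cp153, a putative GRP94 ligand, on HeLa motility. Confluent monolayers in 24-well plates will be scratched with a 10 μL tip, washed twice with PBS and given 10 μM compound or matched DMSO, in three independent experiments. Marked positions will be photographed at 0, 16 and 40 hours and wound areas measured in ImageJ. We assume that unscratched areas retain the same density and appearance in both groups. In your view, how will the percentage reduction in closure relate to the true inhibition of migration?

My first thought is that 40 hours with a putative chaperone ligand could sicken cells or slow their division, and either would delay closure. But enough toxicity to explain a substantial delay should leave the unscratched monolayer thinner, rounded or detached. With density and appearance unchanged, I expect differences in death or growth to contribute little. Division shared by both groups could dilute the effect somewhat, mostly at the later time.

Then I consider the handling. The tip injures edge cells and scrapes away matrix, PBS briefly loosens calcium-dependent contacts, and DMSO can affect membranes. Both groups receive all three, and the solvent is probably around 0.1%, so I see no likely route to a sizeable difference.

Could the controls run out of space? If they closed before 40 hours, treated cells would catch up and inhibition would be understated. HeLa cells migrate fairly slowly, so the wounds should certainly be measurable at 16 hours, and the final photographs will show whether this limit was reached.

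I expect the percentage reduction in closure to approximate the true inhibition of migration well. I would calculate it from the area covered since time zero, lean on the 16-hour value, and use the 40-hour value provided that control wounds remain open.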